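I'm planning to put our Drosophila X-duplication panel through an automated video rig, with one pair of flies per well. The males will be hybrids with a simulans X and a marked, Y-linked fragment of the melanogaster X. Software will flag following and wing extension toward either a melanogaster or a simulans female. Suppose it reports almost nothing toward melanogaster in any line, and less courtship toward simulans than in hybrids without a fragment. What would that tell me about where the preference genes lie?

A male of this kind can have a shifted preference and still refuse a melanogaster female. A column of zeros would therefore exclude none of my fragments. Better tracking won't help, because there would be no courtship for the camera to catch.

The lower simulans scores wouldn't locate anything either. I should expect carriers to court those females less than half as often as fragment-free hybrids, on average. They also differ in eye marker, Y and stock background, so I can assign that drop only to the genotype as a whole.

I need a target that some carriers will accept, and F1 females from melanogaster LHM × simulans Lhr are the place to start. My first plates should pair fragment-free males and a few carrier lines with LHM, F1 and simulans females, all on the same days. I'll use LHM so the melanogaster target matches the F1's parent strain.

Appreciable courtship of LHM would let me keep it. No courtship of either LHM or F1 would settle nothing, since my few lines might all be unshifted, and I'd add lines. Almost none toward LHM with some toward F1 would tell me to switch.

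Before relying on the switch, I'll check that hybrids with a complete melanogaster X favor F1 over simulans, while fragment-free hybrids with the simulans X favor simulans.

Then every line gets wells with F1 females and wells with simulans females. I'll have the software return a yes or no per male, compare the two fractions within each line, and correct for the number of lines. I'm looking for the occasional line that puts F1 first.

Such a reversal belongs to the line until independent, overlapping fragments reproduce it, because its background could be responsible. An unclear result from even a near twin would leave it open, given how little power scarce courtship provides.

I'll give the first recording slots to the three-target pilot.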